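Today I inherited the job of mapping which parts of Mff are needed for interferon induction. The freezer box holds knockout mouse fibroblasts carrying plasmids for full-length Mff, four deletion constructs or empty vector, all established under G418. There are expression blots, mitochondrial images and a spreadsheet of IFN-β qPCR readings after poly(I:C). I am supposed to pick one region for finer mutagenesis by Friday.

The natural first move is to score each deletion against full-length Mff. But my reference may be inactive for signaling, because stable wild-type Mff can become overphosphorylated at its inhibitory AMPK site, serine 146, while still driving fission. Those expression blots and images cannot exclude that. Since the evidence is sparse, I will check phosphorylated over total Mff against parental cells myself. Then I will express the panel transiently, or rebuild it stably with S146A wherever the site remains. I will rank regions only once full-length Mff raises IFN-β above empty vector.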